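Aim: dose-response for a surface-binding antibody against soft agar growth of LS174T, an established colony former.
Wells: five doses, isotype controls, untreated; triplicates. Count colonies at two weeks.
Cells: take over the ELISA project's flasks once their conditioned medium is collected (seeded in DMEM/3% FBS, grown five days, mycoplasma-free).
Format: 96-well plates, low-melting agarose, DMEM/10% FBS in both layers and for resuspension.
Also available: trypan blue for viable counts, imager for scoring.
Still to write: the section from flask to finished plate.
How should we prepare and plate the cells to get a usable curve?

Five days in 3% FBS serves the ELISA collection, but it also leaves the cells in depleted medium, probably crowded and partly out of cycle. Trypan blue reports membrane integrity, so such cells could count as viable yet clone poorly. Resuspension in 10% FBS restores serum, but recovery would then take place without anchorage and under antibody, confounding the response. Surface antigen levels may also have shifted. The line's established colony formation does not guarantee performance from this starting state.

Detachment has its own side effects. Trypsin may clip the target, although healthy cells generally replace surface proteins within about a day, which is little of a two-week exposure. EDTA alone would spare the protein but dissociate these cells poorly. That matters more, because LS174T grows in tight, mucin-producing clusters, and a plated clump can score as a colony with little growth, flattening the curve.

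Low-melting agarose stays liquid at 37°C, so neither cells nor antibody need be heated, and its pores admit IgG. The base layer prevents attachment to plastic, but also dilutes the antibody, so doses must refer to total well volume. Mycoplasma is already excluded, and the isotype wells cover nonspecific antibody effects.

The plan is therefore to plate recovered, single cells. After the medium is collected, split the flasks into DMEM/10% FBS and grow for two to three days, harvesting at about 70% confluence. Set 50 µL of 0.6% agarose in medium in each inner well, and fill the perimeter with PBS. Trypsinise just until the cells disperse, quench, resuspend in complete medium and pass through a 40 µm strainer. Count with trypan blue after straining, repeating the dissociation if clusters remain.

Mix the cells with antibody and agarose at 37°C, and dispense about 1,000 viable cells per well in 75 µL of 0.35% agarose. Let this set at room temperature, then add 75 µL of medium with the matching treatment. Renew that overlay twice weekly at the target concentration, and image on day 14 using one size threshold throughout.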